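In healthy adults given a 2 g dose of encapsulated gluten, stool gluten immunogenic peptides measured by ELISA often come and go. Excretion usually starts after about a day and fades within a few days, but a minority still test positive at about a week, occasionally after several negative days. If you give successive doses, declare washout once stools turn negative and credit later positives to the next dose, you risk overstating that dose's detection rate. Concentration will not settle the source, because late positives reach levels like those after a fresh 50 mg dose.

Gluten retained in the gut is a possible explanation for the rebounds, although unnoticed dietary exposure could also produce them. Smaller fluctuations may reflect uneven distribution in stool or levels near the assay limit. Whichever applies, a positive need not come from your latest dose.

One way to run such work is to supply gluten-free meals, give the smallest dose first, homogenise every stool and test at least two aliquots, with parallel urine tests to help flag dietary lapses. Expect intermittent results even then.

A sufficient washout is not established, so check your schedule. Withhold the later dose from some participants and keep testing every stool through its planned window, confirming positives with a fresh aliquot. A small group can miss an occasional rebound. If positives appear, review the diet and try a longer gap, starting with two weeks after gram doses. Run the same check with ordinary food, children or people with coeliac disease, where the timing may differ.

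You can still read a positive at face value when asking only whether gluten was eaten in roughly the past week, or when a single dose follows a long, verified gluten-free period and the diet stays controlled. If the later dose yields no positives, "not detected" also stands, because carryover can only add positives. That does not exclude ingestion, since ELISA misses a single 50 mg dose in about a quarter of healthy adults.

Whenever you attribute positives among successive doses, time each one from every preceding dose. As provisional windows, use half a day to three days for 50 mg, and half a day to eight days for 2 g, although later excretion is not ruled out for either. If a dose's only positives also fall within an earlier dose's window, record "indeterminate, possible carryover", even when negative stools intervened, and report the detection rate with those cases counted first as detected and then as undetected.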